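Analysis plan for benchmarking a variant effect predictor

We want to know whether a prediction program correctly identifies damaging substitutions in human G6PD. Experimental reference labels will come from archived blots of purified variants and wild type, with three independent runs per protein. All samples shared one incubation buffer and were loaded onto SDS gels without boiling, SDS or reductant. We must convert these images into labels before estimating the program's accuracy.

The benchmark depends chiefly on assigning labels in the right direction. Under these partially native conditions, healthy G6PD runs as approximately 70% monomer. Severe variants with poor structural NADP+ binding remain paired in a slower, defective form. Labeling dimer-rich lanes as tolerated would penalize the program for correct predictions.

1. We will draw individual boxes around the upper, middle and lower dimer bands near 116 kDa, plus one around the monomer.
2. After background subtraction, each signal will be expressed as a proportion of the four-box total.
3. Proportions will be tested against wild type using one-way ANOVA followed by Dunnett's test.
4. A gain in upper dimer together with a loss of monomer will earn the label "suspected damaging."
5. Normal-looking variants will be labeled "unresolved," since this gel misses most milder defects. Specific activity and thermostability will decide their status.

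Experience with this readout differs among laboratories. We will therefore confirm suspected damage by activity and size-exclusion chromatography before freezing the labels. Accuracy will be scored on categories, because band intensity has limited support as a severity scale.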